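Why might a fungus soak for hours in a signal-boosting chemical and give no stronger magnetic resonance signal? The chemical must come very close to the wall's polymers, and their tight, partly water-repelling packing probably excludes it. Grinding the two together brings the boost. A strong signal from the surrounding liquid proves nothing about the wall.

In general, the accessible part of a sample can make a method look successful while the protected part stays silent.

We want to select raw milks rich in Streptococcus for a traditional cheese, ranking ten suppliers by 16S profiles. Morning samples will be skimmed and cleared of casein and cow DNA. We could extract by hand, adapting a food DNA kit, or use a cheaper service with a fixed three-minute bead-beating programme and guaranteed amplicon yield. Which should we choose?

The thing being ranked lies inside a tough casing, and will register only as far as that casing yields.

| Role | Fungus | Milk |
|---|---|---|
| Target | Wall polymers | Streptococcal DNA |
| Likely barrier | Tight packing | Walls that survive beads |
| False comfort | Boosted solvent | Plentiful amplicon |

Beating alone can depress Streptococcus, Staphylococcus and Shannon diversity, so a suitable supplier might be rejected. The remedies differ, however. Grinding serves for the fungus, whereas milk bacteria can be under-recovered even after vigorous beating.

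Extract by hand, so that you can digest first. Use lysozyme with 100 U mutanolysin for 30 minutes at 37 °C, followed by proteinase K for 30 minutes at 55 °C, then the beads and column. Not every laboratory sees the same benefit, so confirm it on replicate portions with and without enzymes. Finally, run a whole-cell mock community of both genera, Gram-negatives and Corynebacterium at gentle and hard settings, and let agreement with its true proportions decide between them.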